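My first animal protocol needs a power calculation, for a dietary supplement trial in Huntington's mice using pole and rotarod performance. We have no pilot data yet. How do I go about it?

You don't need pilot data. Base the calculation on published variability and the smallest benefit worth detecting. I'd make rotarod latency at one prespecified age the primary outcome, comparing supplemented with untreated mutants, and keep the pole test secondary. Impaired BACHD and young N171-82Q mice can descend faster than controls, though this varies between labs, so check the direction in yours, count slides and falls, and define benefit as movement toward wild-type values.

- Take means and standard deviations from two or three papers matching your model, age and rotarod protocol, and use the larger SD. To convert a standard error, multiply by the square root of n.
- Choose your effect, commonly recovery of 30 to 50% of the deficit.
- In the free program G*Power, select an a priori, two-tailed, independent t test with alpha 0.05 and 80% power.
- Allow 10 to 15% for losses, or more for late-stage R6/2 mice.

With illustrative numbers, your protocol could read: "Detecting a 40-second improvement (SD 40 seconds) with 80% power at two-sided alpha 0.05 requires 17 mice per group. We request 20 to allow for 15% attrition." A 32-second improvement would need 26 before losses.

If nothing published fits, request a pilot of about ten per group and amend afterwards. Balance the sexes and include wild-type littermates to confirm the deficit.

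If the supplement goes in shared food or water, the cage is the experimental unit, so use many small cages and inflate for clustering. Three mice per cage with an assumed within-cage correlation of 0.1 adds 20%.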